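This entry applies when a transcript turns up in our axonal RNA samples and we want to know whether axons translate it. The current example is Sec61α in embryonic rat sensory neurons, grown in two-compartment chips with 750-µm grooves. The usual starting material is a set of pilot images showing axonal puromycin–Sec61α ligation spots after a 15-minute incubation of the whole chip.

Calling those spots local synthesis could credit axons with protein made elsewhere. Somatic puromycin alone can generate axonal spots despite this distance and brief exposure.

1. Dose only the axons, at lower fluid volume, so that flow opposes leakage. Fix immediately to limit movement.
2. Inspect that chip's cell bodies, because signal there means isolation failed.
3. Dose only the somatic side of a sister chip, reversing the volumes. Somatic spots confirm labelling, and axonal spots measure crossover.
4. Require axon-only signal above that of inhibitor-pretreated axons, which defines background. Exceeding crossover too strengthens the claim.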